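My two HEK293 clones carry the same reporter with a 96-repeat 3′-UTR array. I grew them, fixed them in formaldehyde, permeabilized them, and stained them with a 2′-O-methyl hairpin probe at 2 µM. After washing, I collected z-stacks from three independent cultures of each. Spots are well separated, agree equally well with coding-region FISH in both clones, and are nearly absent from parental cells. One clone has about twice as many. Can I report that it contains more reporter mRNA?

Yes, compare the counts in the usual way. Probe concentration becomes a biological concern when these beacons are loaded into living cells. There, micromolar amounts directed at tandem 3′-UTR sites can raise the target's mRNA and protein in some lines. Your cells were fixed before they met the probe, so transcription and turnover had already stopped. Staining could not have made them accumulate more RNA, and you need no additional expression control for it.

The remaining questions concern ordinary staining quality, and you have covered them. The parental cells address nonspecific spots, the FISH comparison supports similar detection in both clones, and well-separated spots make undercounting from crowding unlikely.

Apply the same segmentation and three-dimensional detection settings to every stack. Calculate mean spots per cell for each culture, then report the ratio between clones with a confidence interval, treating cultures as the replicates. Describe the result as roughly twice as many detected reporter transcripts per cell, since any hybridization stain misses some molecules.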